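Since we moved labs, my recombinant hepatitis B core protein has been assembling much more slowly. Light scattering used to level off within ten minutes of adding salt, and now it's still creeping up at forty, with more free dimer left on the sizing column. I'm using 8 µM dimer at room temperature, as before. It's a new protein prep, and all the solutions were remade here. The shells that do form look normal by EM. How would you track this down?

My best bet is that the new prep has partly oxidised. The C61 disulfide within the dimer slows assembly and weakens capsid stability, leaving more free dimer. Run a nonreducing gel, adding iodoacetamide before the SDS, and look for covalent dimer. Treat an aliquot with 5 to 10 mM fresh DTT for an hour or more, then reassay.

Next, suspect the solutions or a colder room. Assembly is very sensitive to salt and pH, and a few degrees of cooling matters. Check the NaCl stock by conductivity, measure the final reaction pH, and hold everything at your old lab's temperature, or 23 °C if unknown.

You may also have less active dimer than you think, which matters because 8 µM can be near the assembly threshold. Remeasure A280 on a spun sample, correcting for scatter and checking A260/A280 for nucleic acid.

To separate these in an afternoon, compare untreated and reduced protein in current and independently made buffer, at a fixed temperature. Include old protein if any survives. Rescue by DTT points to oxidation, rescue by buffer to the solutions, and recovery everywhere to temperature.

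If nothing helps, assemble the prep with salt, isolate the capsids by sizing, then dissociate them in about 3 M urea at pH 9.5 with DTT and repurify the dimer. This selects for active protein.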